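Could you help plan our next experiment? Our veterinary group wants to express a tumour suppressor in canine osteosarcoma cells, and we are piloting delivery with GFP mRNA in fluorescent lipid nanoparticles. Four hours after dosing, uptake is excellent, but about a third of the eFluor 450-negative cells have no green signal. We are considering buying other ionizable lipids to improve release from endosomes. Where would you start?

Treating dye-negative cells as healthy is customary, but it can admit particle-damaged cells that show uptake and scarcely express. Whether this happens in canine cells needs testing, so check before buying lipids. Map your particle-positive, GFP-negative singlets onto scatter, looking for lower forward scatter than in untreated cultures. Then stain unfixed, treated cells with propidium iodide and Annexin V in calcium-containing buffer. Report shifted, stain-positive cells separately as damaged or dying. Pursue endosomal release if substantial numbers of nonexpressers remain in the main population and are negative for both stains.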